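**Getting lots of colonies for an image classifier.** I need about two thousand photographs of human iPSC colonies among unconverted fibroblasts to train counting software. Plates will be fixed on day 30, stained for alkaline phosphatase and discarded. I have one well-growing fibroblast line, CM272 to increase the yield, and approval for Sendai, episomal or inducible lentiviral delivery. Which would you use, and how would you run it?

**Best answer:** People normally choose a vector by worrying about insertions in the genome, which hardly matter in cells that you will fix and throw away.

The catch is in stacking two things that each improve efficiency. Their gains combine only if neither disables the other. A chemical that makes cells behave as though infected may stop an RNA vector from renewing itself, and if the chemical only eases the work of that vector's products, both gains vanish together.

It would be natural to take Sendai as the efficient option and put CM272 on top. But Sendai needs ongoing RNA replication, while CM272 induces type I interferon response genes and cannot reprogram anything alone. Added after transduction, it can leave no colonies whatever. Interferon is the probable explanation, on limited evidence. You would risk a month's wait for a training set containing only background.

I'd use inducible lentivirus, where the drug gives about three times the colonies with unchanged transgene expression. Start with 200 nM, confirming that H3K9me2 falls relative to total H3 while the cells keep dividing. Don't go much higher, as about 315 nM can halve growth. Treat for 48 hours and start doxycycline straight away. Count colonies per cell seeded in a first batch, then scale to two thousand.

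Episomal plasmids followed by CM272 also work. If you go with Sendai, run it without the drug, because adding plates is unlikely to compensate for combining them.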